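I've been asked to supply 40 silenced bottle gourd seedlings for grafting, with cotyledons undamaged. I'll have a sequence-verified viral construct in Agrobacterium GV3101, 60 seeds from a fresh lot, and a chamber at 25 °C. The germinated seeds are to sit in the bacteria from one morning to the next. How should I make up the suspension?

The usual fear would be a wrong insert, but the sequencing disposes of that.

What I have to choose is the strength of a lengthy treatment, and my instinct is to be generous. Yet extra force often starts undoing a process somewhere past the middle of its range. Magnetic mills can grind dried root less finely at maximum rate, possibly because each stroke gets cut short.

My equivalent would be reaching for the leaf-infiltration OD600 of 1.0. With soaked bottle gourd, that would give me perhaps fourteen silenced plants. Bacterial overload may be why, though that's unproven.

So I'll go dilute. Seed soaks in this species peak around 0.4, which should give about fifty, taking sparse evidence as a guide. I'll resuspend in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, adjust to 0.4, soak for the day and sow, with no vacuum, surfactant or cysteine.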